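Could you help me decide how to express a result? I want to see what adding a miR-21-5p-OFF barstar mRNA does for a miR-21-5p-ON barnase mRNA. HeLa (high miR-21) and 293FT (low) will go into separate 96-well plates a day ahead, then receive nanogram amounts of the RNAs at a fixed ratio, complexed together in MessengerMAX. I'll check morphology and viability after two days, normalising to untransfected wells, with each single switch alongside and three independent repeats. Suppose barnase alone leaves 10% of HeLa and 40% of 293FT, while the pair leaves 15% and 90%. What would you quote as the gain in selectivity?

I'd quote a 1.5-fold gain in the 293FT-to-HeLa survival ratio, from 4 (40/10) to 6 (90/15). I'd put the percentages beside it, because they show the benefit better: off-target killing falls from 60% to 10%, while HeLa killing only slips from 90% to 85%. A ratio of killing would rise from 1.5 to 8.5, but a few points of error in that 90% survival would swing it widely.

Could uneven RNA delivery be producing this instead of miR-21? Uptake certainly varies between cells, but the RNAs are complexed together, so a cell that gets more barnase message also gets more barstar message. Each line is also compared with itself, so its transfectability applies to both treatments. And if the pair simply delivered less barnase, a drop big enough to spare nearly all the 293FT should rescue much of the HeLa too, yet they barely move. So dose doesn't explain it.

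I'd calculate the gain within each repeat and report the geometric mean with all three values.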